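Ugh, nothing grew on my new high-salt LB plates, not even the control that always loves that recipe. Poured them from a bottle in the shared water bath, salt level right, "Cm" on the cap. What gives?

"Cm" almost certainly means chloramphenicol, so you probably poured someone's selective agar. That would stop any sensitive strain, including your control, however correct the salt is. Ask who labelled the bottle, and let them know, as they may be looking for it.

Make a fresh batch of your high-salt LB without antibiotic and restreak from the original stocks or a healthy plate. Don't try to rescue the poured agar by remelting it, since chloramphenicol is fairly heat stable. Mark those plates as suspect or discard them.

If you want confirmation, streak your control on a leftover plate and a fresh one side by side. Growth only on the fresh plate implicates the bottle, and a chloramphenicol-resistant strain that tolerates the salt should grow on both. If the control fails on both, check the inoculum and incubator temperature.

Next time, tape your initials, the date and "no antibiotic" on your bottle before it goes into the shared bath.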